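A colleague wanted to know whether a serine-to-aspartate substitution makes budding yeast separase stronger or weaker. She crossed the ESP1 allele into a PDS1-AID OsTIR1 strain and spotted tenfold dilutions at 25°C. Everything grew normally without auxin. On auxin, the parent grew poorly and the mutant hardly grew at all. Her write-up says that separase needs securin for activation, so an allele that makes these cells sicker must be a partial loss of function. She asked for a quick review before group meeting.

Most people would first read this plate as they would a PDS1 deletion. However, a degron can leave some securin, and the cells can then suffer from too much separase activity. Before labelling the allele, spot the parent on auxin with centromeric wild-type ESP1 or empty vector. If extra ESP1 worsens growth, weaker alleles should help, and her mutant is probably hyperactive. If it rescues, that reading does not apply, and no effect leaves the direction unknown. Using pds1Δ would not settle it, because both kinds of allele can sicken that strain.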